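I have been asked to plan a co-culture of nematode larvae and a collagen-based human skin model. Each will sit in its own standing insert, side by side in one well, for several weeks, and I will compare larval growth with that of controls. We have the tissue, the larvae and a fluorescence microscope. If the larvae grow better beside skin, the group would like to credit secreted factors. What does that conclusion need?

I should verify separation before crediting secretions. Over weeks in this system, larvae can become embedded in cells and matrix despite having their own insert. Results differ between labs, so our setup needs its own check. I will give the skin model's cells a unique, stable genetic label, keep larvae beside either that tissue or cell-free gel in separate wells, handle both identically throughout, and then image them. Labelled cells on larvae beside skin mean separation failed. Until I have looked, I will write "co-culture effect, contact not excluded".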